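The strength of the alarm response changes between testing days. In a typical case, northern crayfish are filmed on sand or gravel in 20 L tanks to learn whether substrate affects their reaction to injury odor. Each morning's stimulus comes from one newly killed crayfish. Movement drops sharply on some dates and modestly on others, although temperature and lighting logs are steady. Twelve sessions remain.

Donor variation is a possible cause, and these records cannot isolate it because donor and date change together. Daily killing is unnecessary, since cut-site rinse stays active for roughly a month frozen and tolerates dilution to one donor in 10 L of stimulus. Three animals can replace the next twelve.

1. Chill three donors, including both sexes, for ten minutes. Kill them by midline splitting, without chemical anesthetic.
2. Sever both claw palms and three abdominal joints. Wash each exposed face with 10 mL of water.
3. Filter and combine the washings. Immediately freeze fifteen 20 mL aliquots at −20°C, leaving three as spares.
4. Thaw one per session, bring it to 200 mL, and finish within about 3.5 hours. Never refreeze it.
5. Release 40 mL per tank, within about 5 cm of the crayfish.

Frozen cue has not worked in every laboratory. Confirm that yours slows animals more than water does, and repeat that check across sessions. If that difference shrinks over time, suspect the stock.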